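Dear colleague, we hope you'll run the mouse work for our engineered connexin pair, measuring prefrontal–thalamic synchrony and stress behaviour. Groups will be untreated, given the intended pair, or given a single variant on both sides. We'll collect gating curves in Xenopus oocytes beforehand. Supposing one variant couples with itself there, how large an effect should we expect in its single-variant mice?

You would be forecasting from one biological setting to a very different one, and an interaction seen in a borrowed cell may weaken or vanish in the real host.

Taking oocytes as a guide to these neurons could therefore predict a leak that never appears, and persuade you to cancel a good pair. An engineered connexin can self-couple in oocytes yet alter mouse circuits only alongside its partner. We know of one case, with no explanation, so yours could go either way.

Before ordering mice or changing the design, test it in mammalian cells by flow cytometry docking and then dual patch clamp in a Cx43/Cx45 knockout line. Persistent self-coupling means redesign. If only the intended pairing couples, I'll go ahead, expecting single-variant mice to resemble untreated ones. Should even weak coupling confound your question, we should also record directly from neighbouring neurons expressing that variant.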